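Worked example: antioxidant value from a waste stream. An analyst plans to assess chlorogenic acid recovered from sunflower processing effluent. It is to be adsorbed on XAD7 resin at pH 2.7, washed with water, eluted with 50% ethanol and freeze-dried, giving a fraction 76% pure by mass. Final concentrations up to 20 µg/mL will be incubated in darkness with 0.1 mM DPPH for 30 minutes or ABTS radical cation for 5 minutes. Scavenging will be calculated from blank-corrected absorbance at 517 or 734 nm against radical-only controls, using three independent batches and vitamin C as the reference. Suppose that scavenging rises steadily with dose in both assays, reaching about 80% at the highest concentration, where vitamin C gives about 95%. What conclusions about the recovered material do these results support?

Both assays measure the loss of a coloured radical when it accepts an electron or hydrogen atom, so any suitable reductant gives a signal. Material without such activity would leave absorbance near the radical-only control. Sample colour is an unlikely confounder, because chlorogenic acid absorbs mainly in the ultraviolet, blanks are subtracted, and residual colour would tend to hide bleaching.

The main question is whether the unidentified 24% produces or suppresses much of the response. At the top dose, the fraction supplies about 15 µg/mL chlorogenic acid, or 43 µM. Its catechol group can reduce roughly two radicals per molecule, giving a capacity of about 86 µM against 100 µM DPPH. This rough estimate agrees well with 80% scavenging. The other material amounts to only about 5 µg/mL and would need to be several times as active by mass to dominate. Related phenolics probably contribute something, but neither a potent contaminant nor substantial suppression is needed to explain the result.

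The vitamin C comparison also needs sizing. At 20 µg/mL it is about 114 µM, enough to reduce roughly twice the DPPH present, so its 95% is a ceiling. Dividing 80 by 95 would therefore not give relative potency. That requires half-maximal concentrations or slopes from the unsaturated parts of the curves, but the ceiling does not weaken the evidence that the fraction is active.

The results support the conclusion that the process recovers material with substantial, dose-dependent radical-scavenging activity in two chemical assays, most plausibly due mainly to its chlorogenic acid. It scavenges less than vitamin C at the highest mass concentration tested. The activity should be reported per mass of the 76% pure fraction, and protection of foods or living cells would need separate testing.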